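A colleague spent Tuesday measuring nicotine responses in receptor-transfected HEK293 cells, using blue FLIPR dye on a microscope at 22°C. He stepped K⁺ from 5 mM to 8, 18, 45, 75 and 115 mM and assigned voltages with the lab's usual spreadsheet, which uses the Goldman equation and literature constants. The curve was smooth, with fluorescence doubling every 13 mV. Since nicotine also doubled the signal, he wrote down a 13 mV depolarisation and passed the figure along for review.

The reported change is probably about half the real one. Doubling every 13 mV implies an apparent dye charge of magnitude 25.4 × ln(2)/13, or about 1.35. The expected charge is near −0.7, and magnitudes reaching 1 suggest a compressed voltage scale. Literature permeabilities that overstate the Na⁺ and Cl⁻ contributions produce this without spoiling the curve.

He should refit on a Nernst basis. Drop the 8 mM point, keep those above 10 mM, and regress background-subtracted ln(F/F0) on ln(K/5) with an intercept. If the relation is linear, its slope gives |z|, and ΔV = (25.4 mV/|z|) × ln(F/F0). Should the raw readings be unavailable, multiplying by 1.35/0.7 gives a provisional 25 mV.

The new slope needs scrutiny too, since HEK identity does not guarantee that K⁺ controls the potential. I would accept roughly 0.6–0.7. A much lower value could reflect weak depolarisation by K⁺ and an overestimate of twofold or more, so I would require electrical confirmation first. Support for the expected charge is modest, and imaging under perforated-patch clamp would test it directly.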